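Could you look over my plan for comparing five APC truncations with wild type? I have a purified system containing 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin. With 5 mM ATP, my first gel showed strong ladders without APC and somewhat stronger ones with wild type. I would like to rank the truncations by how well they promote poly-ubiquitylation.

Before ranking anything, partially inhibit GSK3 in every tube. Your strong no-APC ladder shows that the AXIN1-kinase complex does much of the work alone. If it converts half the substrate, APC can give at most twofold stimulation, and partly active truncations may look dead. Slowing phosphorylation suppresses the reaction more without APC, and can widen stimulation to roughly sixfold.

1. Titrate CHIR-99021 from 0 to 20 µM with wild type and no APC. Match DMSO, add inhibitor before ATP, and sample at 15, 30 and 60 minutes.
2. In the β-catenin channel, calculate f as the signal above the di-ubiquitylated band divided by total lane signal.
3. Maximize f(wild type)/f(no APC), keeping the denominator measurable and some substrate unconverted. Try 5 µM and 30 minutes first, but trust your pilot, because evidence for that optimum is limited.
4. Run every variant and both references at the chosen condition in three independent experiments. Report [f(variant) − f(no APC)]/[f(wild type) − f(no APC)].

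Use kinase-dead GSK3β as your negative control, since low-micromolar inhibitor leaves the reaction running at 5 mM ATP.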